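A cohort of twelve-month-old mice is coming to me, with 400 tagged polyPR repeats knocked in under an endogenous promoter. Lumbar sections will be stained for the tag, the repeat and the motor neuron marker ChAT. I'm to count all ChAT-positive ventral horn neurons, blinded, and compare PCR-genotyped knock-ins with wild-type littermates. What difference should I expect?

Two of these stains have a common requirement, and tests like that can miss something together. Clearing, death staining and colony counts can all overlook a yeast's response to a toxin when it only changes shape.

Here the tag and repeat antibodies both need enough accessible polyPR, and both may well show nothing although the protein is expressed. That would matter if they decided which cells or animals I counted.

However, ChAT identifies my cells and PCR assigns my groups, so blank polyPR channels cannot change either. I'll count as planned, with each mouse as one replicate. Modest loss is plausible, perhaps approaching a fifth, though that estimate rests on thin evidence.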